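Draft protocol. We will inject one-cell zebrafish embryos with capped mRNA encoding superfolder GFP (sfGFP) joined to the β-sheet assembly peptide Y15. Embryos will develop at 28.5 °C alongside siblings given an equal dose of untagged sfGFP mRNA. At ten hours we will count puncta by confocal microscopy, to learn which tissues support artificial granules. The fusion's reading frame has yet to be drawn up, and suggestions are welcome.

Comments. Injection artefacts are the obvious objection, but the dose-matched siblings control for those. The unspecified reading frame matters more, because it leaves the position of a small active peptide to cloning convenience. Such a peptide can be intact in sequence and yet work badly at one end of a protein.

Y15 does this in mammalian cells, giving weak assembly when nothing follows it on sfGFP. The cause is unknown and the evidence narrow, so the same behaviour in fish is only a possibility. If it holds, simply appending Y15 would lower your counts and make permissive tissues seem unable to support granules. Please add these steps.

1. Make start, full-length Y15, short glycine linker, sfGFP, stop the default.
2. For a pilot, also make sfGFP, linker, Y15, both with and without a following HA epitope. Don't assume that another tail will do.
3. Retain sfGFP, whose weak dimerization probably helps puncta form. A monomeric cargo may cluster invisibly.
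4. Compare the three at matched brightness, by imaging and by fluorescence anisotropy, which should fall on assembly.
5. Survey the tissues with the N-terminal or HA-tailed fusion once its assembly is confirmed.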